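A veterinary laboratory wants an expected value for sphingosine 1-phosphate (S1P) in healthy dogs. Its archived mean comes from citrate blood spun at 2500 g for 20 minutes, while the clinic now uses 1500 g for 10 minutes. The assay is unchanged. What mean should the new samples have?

Both platelets and erythrocytes store S1P. A reading therefore sums circulating S1P, leftover platelets and anything released during processing. Moderate spinning can remove the large platelet term, while long, hard spinning can add a little, possibly from compressed erythrocytes.

It follows that the clinic should read somewhat lower, but only once counts confirm platelet removal, which varies unexplainedly between laboratories. Human results are mixed and dogs may differ, so split each dog's fresh blood between protocols, count platelets, and multiply the archived mean by exp(mean(ln(clinic/archive))) from those pairs.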